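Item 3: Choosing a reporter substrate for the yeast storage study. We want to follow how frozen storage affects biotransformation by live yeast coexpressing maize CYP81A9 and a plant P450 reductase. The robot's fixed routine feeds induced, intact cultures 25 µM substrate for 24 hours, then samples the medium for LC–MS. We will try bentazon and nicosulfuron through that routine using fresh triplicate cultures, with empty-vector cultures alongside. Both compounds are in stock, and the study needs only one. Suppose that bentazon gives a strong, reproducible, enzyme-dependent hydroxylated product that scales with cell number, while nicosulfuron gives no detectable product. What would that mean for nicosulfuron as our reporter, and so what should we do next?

What we would actually have is an absence of nicosulfuron product in the medium after 24 hours. For product to appear there, the compound has to enter the yeast, reach the enzyme, turn over, and leave in a form that survives and ionizes. CYP81A9 is associated with nicosulfuron tolerance in maize, so we shouldn't read a blank as showing that it cannot use the compound. Poor entry, efflux, product retention or an unstable metabolite could each give the same result.

Would telling those apart change our choice? Lysates or microsomes might reveal turnover, but the robot feeds intact cells at 25 µM and samples medium. Whichever step fails, it fails in the routine we have to use, and with fresh cells, before storage has cost us any activity. Bentazon working alongside it also rules out a general failure of induction or electron supply.

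So we should ask whether the bentazon signal means what we need. The empty-vector comparison deals with host metabolism and spontaneous oxidation. A 24-hour endpoint could plateau through substrate exhaustion and hide a loss of activity, but scaling with cell number shows that it responds to the amount of catalyst. It does combine survival, regrowth, transport and enzyme activity, any of which freezing might change. That would trouble a study of the P450's own stability, but ours concerns biotransformation by live cultures, and those contributions belong in the outcome. We need only one reporter, so rescuing a second buys us little.

We would drop nicosulfuron as unsuitable for this routine, without concluding that CYP81A9 cannot metabolize it, and run the storage study with bentazon. We can be confident in that choice, and the nicosulfuron blank needs no follow-up.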